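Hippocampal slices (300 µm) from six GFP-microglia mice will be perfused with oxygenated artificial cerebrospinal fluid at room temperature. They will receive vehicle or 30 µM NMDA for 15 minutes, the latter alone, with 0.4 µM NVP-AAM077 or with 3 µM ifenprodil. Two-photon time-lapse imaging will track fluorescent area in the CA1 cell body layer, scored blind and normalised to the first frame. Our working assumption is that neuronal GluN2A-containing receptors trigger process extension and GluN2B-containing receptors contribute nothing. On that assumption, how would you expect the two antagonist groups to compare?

I first wonder what else these drugs do to a slice. Could either immobilise microglia directly? Extension depends largely on purinergic signalling through P2Y12, and neither is an established blocker of that pathway. Ifenprodil also affects adrenergic and sigma receptors, but it would need to suppress movement substantially to reverse the comparison, which seems unlikely at 3 µM. Baseline motility in antagonist would check this cheaply.

Selectivity is my next concern. NVP-AAM077 only modestly prefers GluN2A, so 0.4 µM will also inhibit some GluN2B receptors. If those contribute nothing, though, my prediction is unchanged. It is competitive, but this dose should still block most GluN2A activity against 30 µM NMDA. Ifenprodil partly inhibits receptors containing both subunits, which could trim the response without abolishing it.

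Finally, NMDA can swell tissue and shift the focal plane, while room temperature slows movement. These could alter the measured area, but inspecting the stacks should distinguish drift from processes growing into the layer.

On your assumption, I expect the ifenprodil group to show a clear rise in fluorescent area, close to NMDA alone, and the NVP-AAM077 group to stay near vehicle. That result would support GluN2A involvement, although NVP-AAM077 alone cannot establish subunit specificity or neuronal location.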